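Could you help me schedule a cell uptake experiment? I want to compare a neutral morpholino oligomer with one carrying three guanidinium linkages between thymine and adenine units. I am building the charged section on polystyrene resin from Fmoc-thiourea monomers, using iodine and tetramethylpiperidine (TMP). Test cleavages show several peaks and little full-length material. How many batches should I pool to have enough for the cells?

Replace TMP with a large excess of N-ethylmorpholine before making more batches. Although hindered, TMP competes with the morpholino NH for the carbodiimide intermediate, wasting monomer as adducts. N-ethylmorpholine is tertiary and forms no stable adduct, and using plenty raises the yield while Fmoc stays on. Try 10–20 equivalents relative to thiourea. Swell the resin in dichloromethane, then add iodine, base and finally thiourea. Couple manually, since sulfur can block synthesizer tubing. Confirm the full-length mass, then divide the amount your cells require by the new purified yield per batch.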